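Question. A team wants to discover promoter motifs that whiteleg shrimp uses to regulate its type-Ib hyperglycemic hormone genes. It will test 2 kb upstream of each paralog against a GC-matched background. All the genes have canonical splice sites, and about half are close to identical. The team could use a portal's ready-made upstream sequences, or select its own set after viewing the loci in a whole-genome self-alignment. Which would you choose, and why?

Model answer. Enrichment assumes that the inputs are separate examples of the class being studied. A block of nearly identical inputs may instead be a single segment of a long repeat, sampled once at each place the repeat occurs. Excerpts cut to a fixed length conceal this, because the repeat's boundaries and identifying genes lie outside them.

In this species, a large endogenous nimavirus carries a type-Ib gene, and splicing does not distinguish it from a host gene. The portal may thus supply one viral upstream region many times. Its motifs would score highly and be reported as conserved features of shrimp hormone regulation. Merely collapsing duplicates would still leave a viral sequence labelled as host.

Choose the self-alignment, since it can show whether the apparent paralogs are one gene repeated with a virus. Follow the similarity outward from each locus, for hundreds of kilobases if necessary, and build a consensus of the whole unit. Identify it through known endogenous viruses and searches for polymerase, capsid and envelope proteins. Next, calculate its copy number from total nonoverlapping matches divided by consensus length, and set that beside the size of the near-identical group. Verify which genes actually lie within it, report them separately, and run motif discovery on the remaining host loci.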